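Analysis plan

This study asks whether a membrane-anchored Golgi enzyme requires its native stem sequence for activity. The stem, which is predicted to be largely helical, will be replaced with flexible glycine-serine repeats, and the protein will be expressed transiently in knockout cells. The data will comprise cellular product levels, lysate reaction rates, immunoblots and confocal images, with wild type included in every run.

Linker length will be a design variable. We will build a minimal linker, one at 50–60% of the native residue count and one at the full count. The last cannot serve alone as a length control, since a helix spans about 1.5 Å per residue and an extended chain about 3.5 Å. An overlong replacement can lose activity that one about half its size preserves.

The primary comparison will be between wild type and the best-performing replacement, without averaging across lengths. Outcomes will be cellular product and lysate activity divided by enzyme abundance, including cleaved forms likely to contain the entire catalytic domain.

Full rescue at any length will mean that the native sequence is dispensable for activity under these conditions, even if the other constructs fail. If none rescues, we will test lengths around the best before inferring a requirement. Low activity with endoplasmic reticulum retention will be read as a possible folding or trafficking defect.

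The intermediate range has limited support and will not be assumed optimal. Conclusions will not extend to stability, assembly or endogenous expression without separate tests.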